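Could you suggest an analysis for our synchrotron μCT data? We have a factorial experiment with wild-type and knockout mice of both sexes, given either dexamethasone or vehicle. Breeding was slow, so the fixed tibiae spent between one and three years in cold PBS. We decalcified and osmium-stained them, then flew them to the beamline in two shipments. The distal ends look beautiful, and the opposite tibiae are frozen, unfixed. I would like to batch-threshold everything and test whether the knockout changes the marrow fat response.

A quick batch analysis could mistake missing marrow for a blunted drug response. Tibiae with this history can rupture proximally and empty, lowering proximal and total fat enough to conceal or create an interaction. Distal ends still look beautiful, and normalising fails because the vacated cavity stays in the denominator. Evidence for blaming storage or flight is thin, so let your images decide.

1. List each bone's storage time, shipment and staining batch.
2. Hide the group labels, adjust contrast to reveal the decalcified cortex and scroll through every stack, especially the proximal shaft. Look for a split wall with absent or protruding marrow. Narrow vascular canals and weak staining alone do not count.
3. Classify each bone as intact or ruptured before interpolating contours, which can close a gap artificially.
4. Define proximal marrow from the growth plate to the tibia-fibula junction, and distal marrow below it. Use one osmium threshold inside the cavity. Multiply positive voxels by voxel volume, then calculate 100 × fat volume / marrow volume.
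5. Count ruptures by genotype, treatment, sex and handling. Slow breeding may have left some groups with older specimens.
6. Within matching sex, genotype and treatment, compare ruptured and intact bones in each region. Expect proximal and total deficits with similar distal values.
7. Fit your primary proximal and total models to intact bones only, since there is no established correction factor. Retain distal values from ruptured bones if that region is undamaged and step 6 shows agreement. State sample sizes by region and plot ruptured bones separately.
8. Where a group has no intact specimens, present its proximal and total values as lower bounds. A non-significant interaction involving that group cannot show that the genotypes respond alike.
9. Run qPCR for Adipoq and Fabp4 on the frozen tibiae as an independent check, allowing that expression may not mirror volume exactly.

For future cohorts, process promptly and scan locally before shipping. If every cortex here proves intact, proceed with your original plan.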